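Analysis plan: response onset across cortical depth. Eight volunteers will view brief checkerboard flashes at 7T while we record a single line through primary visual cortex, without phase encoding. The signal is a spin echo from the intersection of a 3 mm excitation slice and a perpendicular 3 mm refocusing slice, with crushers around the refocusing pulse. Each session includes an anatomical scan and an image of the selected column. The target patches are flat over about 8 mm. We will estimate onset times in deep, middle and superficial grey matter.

We will first register each column image to the anatomy, confirming placement and marking the grey matter boundaries. We will then assign depths, average trials and fit onsets as usual.

Lines can be far wider than prescribed when they are formed between thick vendor saturation slabs, whose soft edges leave neighbouring tissue unsuppressed. That design requires stepping the gap down while measuring width and centre signal. Our line is formed by two intersecting thin slices, so there is no slab gap to calibrate, and the standard depth analysis can proceed.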